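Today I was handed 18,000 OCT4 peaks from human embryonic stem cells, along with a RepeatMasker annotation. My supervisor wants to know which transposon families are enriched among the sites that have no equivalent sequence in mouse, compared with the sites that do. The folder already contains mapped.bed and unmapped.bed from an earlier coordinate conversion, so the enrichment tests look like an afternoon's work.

What stands out is that unmapped.bed reflects just one set of chains, yet it defines my whole test group. Perhaps half could align elsewhere, though that figure is shaky, and those sites could distort the enrichments. Different pipelines overlook different regions even at identical mapping rates.

I will match assemblies, rerun liftOver at minMatch 0.1, and search all peaks in the independently built Ensembl EPO alignment, accepting any with at least one base aligned to mouse sequence. Only double failures will enter my test group. I will also check neighboring gene order for some rescues.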